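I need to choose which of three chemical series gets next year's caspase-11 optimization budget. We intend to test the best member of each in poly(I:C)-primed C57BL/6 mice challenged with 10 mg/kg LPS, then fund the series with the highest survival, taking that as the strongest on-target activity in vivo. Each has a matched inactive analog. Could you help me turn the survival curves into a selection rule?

Change the challenge before you rank anything. At 10 mg/kg, primed mice need TLR4 to die, and that remains so up to about 25 mg/kg. A series that interferes with TLR4 could win your comparison, and you would spend a year optimizing it against the wrong protein. No analysis of those curves would separate the two actions.

Begin by qualifying a dose that is lethal without TLR4. Give small, matched sets of wild-type, *Tlr4*−/− and *Casp11*−/− mice 10 mg/kg low-molecular-weight poly(I:C) intraperitoneally, and seven hours afterward give 25 mg/kg LPS in PBS by the same route. You need this pilot because the threshold is known for just one colony and priming schedule. Accept the dose if wild-type and *Tlr4*−/− mice dependably reach humane endpoints, however different their timing, and *Casp11*−/− mice do better than wild type. Should the *Tlr4*−/− group recover, repeat with more LPS. Should no dose meet those conditions, drop survival as your measure of on-target activity.

Then set group sizes for a small effect. Complete loss of caspase-11 rescues only about a quarter of mice at this dose, so fine distinctions among three good inhibitors will probably be out of reach. Do not try to widen the window with microgram-per-kilogram LPS in Opti-MEM, which also depends on TLR4.

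Run each lead against its analog and vehicle in both wild-type and *Tlr4*−/− animals. Score final survival well after 48 hours. TLR4 still accelerates death at the higher dose, so ranking on time to death could reward a TLR4 blocker again.

For your rule, require lasting protection in *Tlr4*−/− mice relative to both controls, which rules out TLR4 blockade as the whole explanation. Also require binding or enzyme evidence for caspase-11 itself. Fund a series that meets both requirements, and break ties on potency, selectivity and exposure.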